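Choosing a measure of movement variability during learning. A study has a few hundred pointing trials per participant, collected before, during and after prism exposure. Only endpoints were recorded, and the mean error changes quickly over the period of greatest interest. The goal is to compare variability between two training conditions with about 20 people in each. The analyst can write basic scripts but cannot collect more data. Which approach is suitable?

Use the SD of residuals around each person's own learning curve, since raw SD would count learning as variability.

1. Fit signed endpoint errors separately by phase, using a line for baseline and an exponential with an offset for exposure and washout. Include target offsets if targets varied.

2. Calculate residual SD in predefined windows of 20 to 30 trials.

3. Compare log SD between conditions in your main window, with baseline log SD as a covariate.

Plot the residuals, and switch to loess if trends remain. As a cross-check, use the SD of successive differences divided by the square root of two, although the steepest trials and strong corrections inflate it. If the groups learn at different speeds, confirm that the result survives dropping the first five exposure trials.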